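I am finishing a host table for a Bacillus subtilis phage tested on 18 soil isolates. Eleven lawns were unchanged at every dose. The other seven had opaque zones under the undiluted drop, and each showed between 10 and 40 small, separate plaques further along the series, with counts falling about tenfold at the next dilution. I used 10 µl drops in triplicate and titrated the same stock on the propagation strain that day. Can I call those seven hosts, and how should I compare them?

Yes, you can score all seven as hosts. An opaque zone leaves host status open when it disappears on dilution without ever giving individual plaques, and that pattern calls for measuring titre change in broth. Your seven isolates gave separate plaques whose numbers followed the dilution. Those plaques already demonstrate repeated rounds of replication, so go ahead with the ordinary efficiency of plating calculation.

For each replicate, divide the plaque count by the volume plated in millilitres and by the dilution. For example, 20 plaques from 0.01 ml of a 10^-5 dilution would correspond to 2 × 10^8 PFU/ml. Divide each isolate's titre by the same day's titre on the propagation strain. Report the mean ratio and its spread, and avoid ranking isolates on small differences, since counts this low carry appreciable sampling error.

List the remaining eleven as showing no effect in the spot assay, giving the highest dose tested and no efficiency value. Your summary can state that the phage formed plaques on seven of the 18 isolates under your plating conditions.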